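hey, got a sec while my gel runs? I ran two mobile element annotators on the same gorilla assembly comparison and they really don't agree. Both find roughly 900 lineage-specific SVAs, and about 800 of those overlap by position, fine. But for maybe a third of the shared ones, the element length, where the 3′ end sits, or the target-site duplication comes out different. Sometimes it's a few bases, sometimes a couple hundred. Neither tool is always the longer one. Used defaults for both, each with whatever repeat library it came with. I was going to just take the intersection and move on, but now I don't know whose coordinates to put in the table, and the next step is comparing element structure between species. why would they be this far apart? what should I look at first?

My best bet is that the tools draw boundaries differently around the same insertions, helped along by their different libraries. SVAs are awkward enough that this level of disagreement isn't alarming. I'd check these in order:

- Differences of a few to tens of bases at the 3′ end usually reflect whether the poly(A) tail is counted. An A-rich target-site duplication (TSD) blurs that boundary further. Record the body, tail and TSD separately.
- Length differences of hundreds of bases often come from the VNTR or 5′ hexamer aligning poorly to the consensus, so hits get clipped or split. Use one library for both tools and merge adjacent, collinear fragments.
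- Extra non-SVA sequence between the element and its TSD suggests a transduction that only one tool includes. At the 3′ end, a second poly(A) tail supports this but isn't required. These can be as short as about 10 bases, often just the parent SVA's own TSD, so a length cutoff or unique-mapping rule can drop them. Once your boundaries are firm, compare short extras with the sequence just after candidate parents' tails, leaving unmatched or very A-rich ones unresolved. Give transductions their own column.
- A constant one-base offset is a coordinate convention, fixed by converting both outputs to BED.

First, calculate the 5′ and 3′ differences separately, accounting for strand, and pick about 20 loci spanning small and large disagreements. Align each, with 500 bp of flank, against the orthologous empty site in human or chimp. That reveals the whole insertion, with the TSD appearing twice at the filled site and once at the empty one. Mark both tools' calls on it and you should see what each is doing. Meanwhile, rerun both with the same library: whatever disagreement remains comes from the algorithms or settings.

For the table, I'd use the intersection as your starting list, but take coordinates from the filled versus empty alignments, then annotate structure with one tool and library across all species. If that's impractical, use whichever tool best matches your checked loci and flag ambiguous ends.

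Look at the roughly 100 calls unique to each tool before dropping them, too. They may be enriched for truncated or unusual elements, which would bias your structural comparison.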